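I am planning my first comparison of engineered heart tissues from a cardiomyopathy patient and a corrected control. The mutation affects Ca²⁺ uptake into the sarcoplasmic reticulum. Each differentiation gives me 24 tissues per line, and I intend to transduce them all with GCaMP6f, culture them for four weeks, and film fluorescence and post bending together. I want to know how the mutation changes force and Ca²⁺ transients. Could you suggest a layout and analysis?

The most useful change is to leave a third of your tissues without any virus. GCaMP6f reports Ca²⁺ by binding it, and four weeks of that is an intervention. It can reduce stress and raise force in a mutant while making the control slightly weaker. Transducing everything could give you a precise deficit that is only about half the true size.

1. Assign each line's tissues to eight untransduced, eight empty-vector and eight GCaMP6f. Give the two viral arms the same dose, and repeat the layout in separate differentiations.
2. Film all six groups at equal age, pacing frequency and external Ca²⁺, and convert bending to force. In each arm, R is the mutant mean divided by the control mean. Your headline result is 1 − R from untransduced tissues.
3. See whether empty vector alone changes force. Then work out I = R(sensor) / R(empty vector), which exceeds one when the sensor hides weakness. Fit log force with genotype, vector, their interaction and batch, and exponentiate the interaction's confidence limits. Merge arms only if those limits rule out meaningful bias.
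4. Show all six absolute means, so that readers can tell mutant improvement from control impairment.
5. Record fluorescence in the sensor arm, noting that its disease may be softened. Also load sensor-free cells briefly with Fura-2, which buffers Ca²⁺ without the long exposure. Include time to 80% decay, which can lengthen even when amplitude and decay constant look normal.
6. Should the mutants benefit, express an unrelated buffer such as parvalbumin and check that it is not largely nuclear. Measure phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts. Do not expect every injury to respond, as oxidative damage may persist.

This concern rests on one phospholamban patient background, so your line may behave differently, even oppositely. Once step 3 excludes a meaningful interaction, you can return to transducing every tissue.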